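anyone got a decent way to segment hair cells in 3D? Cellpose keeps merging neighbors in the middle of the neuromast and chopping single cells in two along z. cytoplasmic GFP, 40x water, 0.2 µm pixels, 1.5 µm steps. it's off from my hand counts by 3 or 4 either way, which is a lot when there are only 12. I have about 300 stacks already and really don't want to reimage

You probably don't need to reimage. My first suspect is the anisotropy: your z step is 7.5 times your pixel size, so a cell about 5 µm wide spans 25 pixels in xy but very few slices. If you're using do_3D, check that anisotropy is 7.5. With steps that coarse, though, I'd segment in 2D and stitch, using do_3D=False and stitch_threshold around 0.25. Set the diameter from a few measured cell bodies, probably 25 to 30 pixels.

Look at the individual slices first, because that separates your two problems. If neighbors are already merged there, try a slightly smaller diameter and raise cellprob_threshold to about 1. If the slices look right but cells break along z, lower the stitch threshold toward 0.1 and check for missing masks in the middle of a cell, since one dropped slice can split it. Raising flow_threshold from 0.4 to about 0.6 can recover those.

Cytoplasmic GFP gives weak boundaries in the center, so you may well need to fine-tune. Correct 30 to 50 slices in the GUI, covering crowded centers, dim cells and every condition, and train from the pretrained model. Label every cell in each training slice, because anything left out is learned as background. Afterward, discard single-slice objects and flag anything near twice the median volume for review. If you imaged from above, dropping the apical slices where the cells converge also helps.

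Validate on about 20 hand-counted stacks that weren't used for training, aiming to be within one cell with no bias between groups. Check the overlays too, since a merge and a split can cancel to give the right total.

If you have a nuclear channel, segmenting nuclei and keeping the GFP-positive ones is often easier. And if you only need counts and a day of tuning hasn't done it, click the cells in napari with filenames blinded. At two minutes a stack, that's about ten hours.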